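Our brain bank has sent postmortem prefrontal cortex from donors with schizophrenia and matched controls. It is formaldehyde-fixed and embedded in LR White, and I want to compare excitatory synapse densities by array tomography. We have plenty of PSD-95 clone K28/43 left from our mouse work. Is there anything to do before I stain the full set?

Screen the sibling clones K28/77, K28/74 and K28/37 on those very blocks, with K28/77 as first choice. K28/43 can lose almost all specific signal in embedded autopsy cortex despite working beautifully in mice, leaving you counting background in both groups. The evidence is thin, so titrate on serial 70 nm sections from several donors, with synapsin and an independent PSD-95 antibody. Choose for both synapses detected per volume and the fraction of puncta that are synaptic. Use that clone for everyone, and confirm any deficit with another working clone.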